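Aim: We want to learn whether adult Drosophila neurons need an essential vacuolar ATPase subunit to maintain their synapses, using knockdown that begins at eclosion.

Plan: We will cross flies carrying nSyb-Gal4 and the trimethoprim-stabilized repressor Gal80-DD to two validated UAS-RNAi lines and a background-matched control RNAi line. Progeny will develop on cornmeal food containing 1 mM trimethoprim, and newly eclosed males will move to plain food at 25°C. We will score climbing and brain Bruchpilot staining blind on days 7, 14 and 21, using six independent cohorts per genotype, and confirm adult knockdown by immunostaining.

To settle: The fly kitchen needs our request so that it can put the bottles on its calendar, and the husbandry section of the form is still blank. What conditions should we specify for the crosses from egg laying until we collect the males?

Our conclusion depends on the RNAi staying off until eclosion, so we should ask whether trimethoprim alone can ensure that. Gal80-DD needs the drug, and neither embryos nor pupae eat. Repression could therefore be weak just when nSyb-Gal4 is active and adult synapses are forming. Males might emerge already damaged, and by day 7 we would mistake that for failed maintenance. Both RNAi lines would share the problem, and staining older adults would not date its onset.

Temperature gives us a second restraint that does not depend on feeding. Gal4-driven expression is generally weaker at 18°C, so any lapse should produce less hairpin. Cooling lengthens the pupal stage, but drug loss should slow too.

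We will specify cornmeal food with 1 mM trimethoprim at 18°C from egg laying through eclosion for every cross, allowing about three weeks per set of bottles. Newly eclosed males will move to plain food at 25°C. Because some leak may remain, we will check in the first cohort that climbing and Bruchpilot staining match the control on day 1.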